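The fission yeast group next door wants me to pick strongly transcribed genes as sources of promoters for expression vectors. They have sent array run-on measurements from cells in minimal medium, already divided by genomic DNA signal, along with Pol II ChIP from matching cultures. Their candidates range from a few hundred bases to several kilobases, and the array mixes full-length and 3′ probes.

Run-on signals arise as engaged polymerases extend RNA with labeled nucleotides. In budding yeast, they decline with ORF length faster than ChIP signals, so my shortlist could unfairly favor short genes. Aligning the probe types would leave that slope intact.

Within each probe type, I will fit lowess curves of both assays' log2 z-scores against length, subtract the run-on-minus-ChIP curve difference from each run-on z-score, and rank. This trusts ChIP's trend, and the evidence covers only one budding yeast platform. If these curves coincide, I will leave the values alone.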